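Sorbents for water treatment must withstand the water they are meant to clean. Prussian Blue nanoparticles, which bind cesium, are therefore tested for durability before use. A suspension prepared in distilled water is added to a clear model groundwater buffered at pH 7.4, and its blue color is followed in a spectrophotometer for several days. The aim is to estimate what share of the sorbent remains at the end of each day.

Take the baseline in the groundwater itself, no more than a minute after mixing. Express subsequent blank-corrected absorbances as percentages of this value, keeping wavelength and pH constant.

A baseline in distilled water makes the sorbent seem less durable than it is. The rise in pH immediately displaces the absorption band toward the blue and reduces it to roughly four-fifths of its height. This reversible response destroys no sorbent, and a prompt reading includes it while missing little of the much slower decay. Its size may differ between preparations and waters, so each needs its own baseline.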